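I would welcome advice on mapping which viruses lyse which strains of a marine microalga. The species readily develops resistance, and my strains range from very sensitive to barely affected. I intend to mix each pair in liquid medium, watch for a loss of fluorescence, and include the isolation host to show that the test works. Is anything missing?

Add a soft-agarose spot assay. In *Ostreococcus tauri*, weakly susceptible strains can clear on plates without lysing in liquid, so liquid alone can miss up to about half of their plate positives. Nobody knows why, and your alga may share the problem. Agreement on the isolation host would not rule it out.

Spot the same lysates on lawns made from the same starters, under matching light and temperature. Because the map itself is your result, run every pair both ways and report each assay separately with its dose.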